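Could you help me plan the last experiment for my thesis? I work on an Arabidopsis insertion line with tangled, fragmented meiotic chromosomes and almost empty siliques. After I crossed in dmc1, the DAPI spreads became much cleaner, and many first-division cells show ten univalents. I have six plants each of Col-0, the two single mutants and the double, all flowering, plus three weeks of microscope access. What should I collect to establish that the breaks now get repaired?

Spend most of those weeks finding cells whose sister chromatids have separated. Your univalents may contain breaks that stay invisible while the sisters hold together.

1. Spread slightly older buds until each genotype yields at least 50 or so cells in anaphase II or early telophase II, drawn from several plants. Log metaphase I, anaphase I and metaphase II individually.
2. Count fragments and bridges in every cell, so that partial improvement remains detectable. Uneven sorting of whole chromosomes is normal for dmc1.
3. Work out fragmented cells divided by scored cells for each plant and stage, treating plants as replicates.
4. Let some siliques mature and count their seeds. Full rescue predicts the poor yield of dmc1, whereas a yield like your insertion line's argues against it.
5. Verify that breaks still form, for example with RAD51 foci.

Write "repair restored" only if the late cells resemble those of dmc1. Nobody can give you a reliable conversion from first-division scores, because the evidence is too limited, so compare the two divisions directly.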